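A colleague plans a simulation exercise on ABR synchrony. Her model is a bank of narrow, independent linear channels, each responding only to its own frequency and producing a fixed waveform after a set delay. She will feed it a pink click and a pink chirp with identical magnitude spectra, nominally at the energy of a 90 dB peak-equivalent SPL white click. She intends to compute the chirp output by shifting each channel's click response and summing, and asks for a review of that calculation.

The calculation is appropriate. Shifting click responses misleads when it is used to predict real adult ears at this level. There, a pink chirp evokes up to a third less from the base than a pink click does, and gives less benefit than a white chirp. The favoured explanation is that intense low frequencies spread their excitation to the base and arrive out of step with the high ones, with adaptation or suppression as a less likely candidate.

Her channels, however, are linear and independent, and each receives only its own frequency. Low frequencies cannot excite, adapt or suppress a basal channel. Since the two stimuli have the same magnitude spectrum, each narrow channel gets equal drive from both, and only its timing changes. The pink tilt weights click and chirp identically, and the nominal level merely scales the outputs.

She should shift each channel by the time at which the chirp presents its frequency, add the channels, and compare the peak with that of the unshifted sum. The plan can proceed unchanged, with the result reported as the model's synchrony gain.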